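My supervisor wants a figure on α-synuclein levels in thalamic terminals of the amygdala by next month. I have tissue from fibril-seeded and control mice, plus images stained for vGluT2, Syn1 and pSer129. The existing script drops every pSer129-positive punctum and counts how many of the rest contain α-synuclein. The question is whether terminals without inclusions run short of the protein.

What catches my eye is that the whole readout depends on residues 91–99, the Syn1 epitope, right beside the fibril core. Aggregation might conceal that site while the protein stays put. The script's filter cannot protect me, because aggregates need not stain for pSer129.

I need a view from the protein's far end. I will stain paired neighboring series from all the mice, one with Syn1 and one with Syn9027 (130–140), both with vGluT2. The pSer129 antibody gets its own series because it could compete at the C-terminus.

After segmenting on vGluT2 and checking terminal density, I will subtract background and average intensity per mouse. The main panel will show 100 × (1 − seeded mean / control mean) for both antibodies. Positive fractions go underneath, each with a fixed threshold from that antibody's negative control. Those fractions can disagree sharply, so I will try other thresholds too.

Two falling signals would support a shortage. A further drop confined to Syn1 would suggest masking without proving it. Neither stain tells me whether the remaining protein is soluble.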